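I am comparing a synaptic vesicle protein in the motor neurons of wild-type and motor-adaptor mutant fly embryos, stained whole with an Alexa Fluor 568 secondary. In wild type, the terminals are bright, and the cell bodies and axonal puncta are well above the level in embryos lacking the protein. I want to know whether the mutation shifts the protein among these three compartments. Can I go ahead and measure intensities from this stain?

Yes, your present stain suits the question. Conjugated secondaries mislead when a protein is plentiful at its destination but too scarce elsewhere to be seen even in wild type. Both genotypes then look empty along the route, and a real loss goes unnoticed. That situation calls for amplification with a biotinylated secondary, avidin-biotin-peroxidase and fluorescent tyramide.

Your wild-type cell bodies and axons, however, already stand well above those of embryos lacking the protein. Every pool you care about is detectable, so a decrease has room to show. Tyramide would cost you the roughly linear response you now have, raise the background and blur your puncta.

Stain the genotypes together and collect confocal stacks through whole cells. For each compartment, use the same settings across genotypes and avoid saturated pixels. Outline the cell bodies, axons and terminals separately, preferably blind to genotype, and subtract the background from each. Then average within each embryo and compare the groups, treating embryos as your replicates.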